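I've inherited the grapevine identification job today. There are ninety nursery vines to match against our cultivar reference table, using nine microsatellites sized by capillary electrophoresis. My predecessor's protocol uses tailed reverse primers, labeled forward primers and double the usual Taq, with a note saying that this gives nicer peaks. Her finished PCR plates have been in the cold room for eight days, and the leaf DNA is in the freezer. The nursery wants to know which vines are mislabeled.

Running those plates and matching the sizes is tempting, but nothing has stopped the polymerase. The tails and extra enzyme were presumably meant to complete A-tailing. Both can also push Taq into adding one more untemplated base, even in the cold. I could end up rejecting a correctly labeled vine because its alleles read a base long.

I don't know whether these primers are prone to it, and rates from human Y-STRs may not carry over. I'll amplify several vines again, including a known cultivar, and inject them at once alongside their old products. With the fresh peak defining N, I'll divide the N+1 height by the summed N and N+1 heights. Looking only for doublets would miss a total shift.

I'll also keep plain and quenched portions for eight days. If only the plain ones drift, continuing enzyme activity is the likely cause.

If the old plates have moved, I'll redo them, since heating won't repair them. From now on, product goes directly into three volumes of formamide or to −20°C. I'll also cut Taq back to the minimum that clears N−1.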